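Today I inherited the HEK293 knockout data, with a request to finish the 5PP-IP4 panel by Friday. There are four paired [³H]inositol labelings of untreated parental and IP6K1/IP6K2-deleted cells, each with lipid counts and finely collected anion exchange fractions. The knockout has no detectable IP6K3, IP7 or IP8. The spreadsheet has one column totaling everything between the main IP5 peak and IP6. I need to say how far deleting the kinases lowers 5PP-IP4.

That column has to be split before I plot anything. It combines the 5PP-IP4 position with an earlier peak, I(2,3,4,5,6)P5/I(1,2,4,5,6)P5, whose rise in a knockout could cancel much of the loss I'm trying to measure.

I'll mark both positions on the same gradient using recombinant IP6K1 products. Labeled IP6 plus ADP will supply the earlier standard, and labeled I(1,3,4,5,6)P5 plus an ATP-regenerating system will supply 5PP-IP4. Then I can reintegrate the raw fractions.

For the later peak in each pair, I'll calculate R = (knockout peak/knockout lipids)/(parental peak/parental lipids). The panel will show both peaks separately, with 1 − R given as the later peak's IP6K-dependent share.

A steep but incomplete drop would make sense. Rapid turnover doesn't prevent IP6Ks from accounting for most of the untreated peak, and an apparent co-eluting species can explain leftover counts without any failure of editing. I can't assume the size of the drop, since the precedent covers just one line and separation method.

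My legend will call the remnant unidentified and note that any increase in it would make my estimate too small.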